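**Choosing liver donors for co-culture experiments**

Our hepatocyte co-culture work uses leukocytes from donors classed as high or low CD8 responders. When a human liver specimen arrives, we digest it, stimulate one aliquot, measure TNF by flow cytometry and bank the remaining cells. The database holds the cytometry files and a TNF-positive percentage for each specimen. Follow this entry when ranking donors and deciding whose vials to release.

1. **Rank only from panels with a separate CD14 channel.** Liver CD8 T cells can display CD14, seemingly transferred from myeloid cells, and these cells make more TNF. They range from a few percent to almost half, so dumping CD14 can misclassify a high responder.
2. **Block Fc receptors and dump CD19.** This limits nonspecific staining and removes B cells.
3. **Gate lymphocytes, strict singlets, then live, CD45-positive, dump-negative, CD3-positive, CD8-positive events.** Scatter and CD3 already exclude monocytes.
4. **Set CD14 last, using a fluorescence-minus-one control.** Positive cells should resemble other CD8 cells in size, CD45 and T-cell receptor staining, which argues against doublets.
5. **Rank on the total response, fp + (1 − f)q.** Here f is the CD14-positive fraction, and p and q are the TNF-positive proportions in the positive and negative subsets. A dump lowers the score by f(p − q).
6. **Record f before culture or banking, with donor age and digestion method.** Culture can inflate it, and laboratories report different frequencies, so we need our own figures.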